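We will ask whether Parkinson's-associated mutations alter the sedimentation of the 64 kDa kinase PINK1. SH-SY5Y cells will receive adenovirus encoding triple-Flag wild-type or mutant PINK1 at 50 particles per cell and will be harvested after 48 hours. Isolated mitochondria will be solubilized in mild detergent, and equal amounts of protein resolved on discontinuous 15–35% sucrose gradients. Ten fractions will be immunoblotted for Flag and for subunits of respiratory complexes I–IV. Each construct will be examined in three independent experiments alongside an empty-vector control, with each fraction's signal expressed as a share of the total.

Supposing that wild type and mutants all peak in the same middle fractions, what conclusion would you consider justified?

The final profile represents only the PINK1 that reaches the gradient. Newly made protein can be imported, cleaved, released to the cytosol or degraded, and mitochondrial isolation leaves the released material behind. Any clarification after solubilization also removes insoluble protein. Expressing each fraction as a share of the total then removes differences in yield, so a mutant could be half as abundant and give the same profile. This limits claims about stability or targeting, but suits a question about how the recovered protein sediments.

The tag and viral expression could also promote aggregation or unusual associations. To conceal a mutation's effect, these would have to dictate the position of most of the signal in every construct. Large aggregates would tend to be cleared or run toward the bottom, and heterogeneous ones would smear, so a reproducible middle peak argues against aggregation dominating. The tag is small, and both tag and viral dose are shared across constructs. The comparison is therefore fair, although endogenous PINK1 need not peak in exactly the same place.

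Finally, collection into ten fractions merges nearby species. Loss of a small partner could go unnoticed, whereas conversion from a large assembly to free 64 kDa protein should move the peak. The respiratory complexes provide landmarks for that separation, but sharing their fractions does not demonstrate binding to them.

The justified conclusion is that these mutations do not detectably alter the sedimentation of tagged, detergent-soluble mitochondrial PINK1 under these conditions. If the peak lies among the intact respiratory complexes, it is consistent with wild type and mutants all entering larger assemblies of broadly similar size. It does not establish that their partners or kinase activities are identical.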